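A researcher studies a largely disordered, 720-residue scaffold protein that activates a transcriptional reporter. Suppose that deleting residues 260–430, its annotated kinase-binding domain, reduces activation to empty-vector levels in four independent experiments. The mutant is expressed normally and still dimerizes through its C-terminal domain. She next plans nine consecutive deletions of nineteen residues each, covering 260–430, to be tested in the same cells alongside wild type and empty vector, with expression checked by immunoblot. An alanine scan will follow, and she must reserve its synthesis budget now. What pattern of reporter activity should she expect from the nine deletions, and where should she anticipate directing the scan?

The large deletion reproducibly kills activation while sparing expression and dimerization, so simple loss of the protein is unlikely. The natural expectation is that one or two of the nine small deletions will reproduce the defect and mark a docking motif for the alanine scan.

That expectation assumes that the lost activity resided in the residues removed. The annotation makes this easy to accept, yet nothing given shows that kinase binding drives the reporter. A large deletion also puts the sequences on either side into a new context, and could disable an intact neighboring element. The protein could still be abundant and dimerize, and the result would repeat every time.

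Nineteen-residue deletions might leave such a neighbor undisturbed. She should therefore be prepared for all nine to activate the reporter normally. It would be tempting to read that as redundant kinase contacts and buy combined alanine mutants across the domain, but the whole budget could then go on the wrong region. For now, she knows only that the large mutant is inactive.

She should extend the same gapless tiling into both flanks, before 260 and after 430, and test tagged truncations from each end for the smallest fragment that activates. If a fragment lacking 260 to 430 works, the domain is not essential. Any small deletion that kills activity should then be compared with an unrelated replacement of equal length, since restored activity would suggest a spacer with little to offer an alanine scan.

I would reserve money for one short scan and leave its coordinates open, including positions outside the annotated domain.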